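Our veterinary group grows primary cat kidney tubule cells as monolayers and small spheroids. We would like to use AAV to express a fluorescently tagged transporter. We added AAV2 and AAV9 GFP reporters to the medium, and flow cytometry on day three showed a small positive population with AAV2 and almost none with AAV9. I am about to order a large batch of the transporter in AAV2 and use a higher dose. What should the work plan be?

Calling AAV2 the best choice now would mistake the better of two weak options for a good one, and could commit you to needlessly high doses. Your panel lacks AAV6. In cultured human renal epithelium, choosing it over AAV2 can mean labelling nearly every cell instead of about one in ten. That advantage may not carry over to cats, so test it before ordering.

1. Get your existing reporter cassette in AAV6, and run it beside AAV2 and a well without vector.
2. Count spare cultures and dose at 100,000 vector genomes (vg) per cell. For 50,000 cells and a stock at 1 × 10^12 vg/mL, add 5 µL.
3. Read the positive percentage of live single cells at 72 hours. Look at the monolayers first, since penetration cannot explain a gap there.
4. Section some spheroids to see whether the interior is labelled.
5. Try a small batch of the transporter in the better capsid, and measure transport as well as fluorescence.

Finally, reduce the dose as far as coverage allows, checking viability and injury markers, and then place the large order.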